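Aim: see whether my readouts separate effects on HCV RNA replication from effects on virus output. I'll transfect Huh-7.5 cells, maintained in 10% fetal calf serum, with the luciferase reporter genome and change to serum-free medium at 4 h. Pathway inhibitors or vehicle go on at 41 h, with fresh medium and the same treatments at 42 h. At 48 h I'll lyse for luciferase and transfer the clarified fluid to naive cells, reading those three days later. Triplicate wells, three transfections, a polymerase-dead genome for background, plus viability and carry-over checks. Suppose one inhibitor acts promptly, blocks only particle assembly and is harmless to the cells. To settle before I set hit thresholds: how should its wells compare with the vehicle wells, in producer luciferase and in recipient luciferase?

Producer luciferase should match vehicle, while recipient luciferase should fall. The producer signal reports translation and replication of the genome, which an assembly block leaves intact. The recipient signal depends on infectious particles released between 42 and 48 h. The medium change removes most earlier virus, although particles already assembled inside the cells can still leave, so even a complete block may not reach the polymerase-dead background.

Could 44 hours without serum upset this? It may lower replication or virus yield somewhat, but vehicle and inhibitor wells share that history, and each is compared within its own transfection. To hide the pattern, starvation would have to push vehicle recipient signal close to background. Huh-7.5 cells generally tolerate this interval and continue releasing virus, and the polymerase-dead control will show the available range directly.

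The expected separation holds. Set thresholds from the scatter of the vehicle wells, and score an assembly-type hit as producer luciferase near 100% of vehicle with recipient luciferase clearly reduced, giving a lower recipient-to-producer ratio.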